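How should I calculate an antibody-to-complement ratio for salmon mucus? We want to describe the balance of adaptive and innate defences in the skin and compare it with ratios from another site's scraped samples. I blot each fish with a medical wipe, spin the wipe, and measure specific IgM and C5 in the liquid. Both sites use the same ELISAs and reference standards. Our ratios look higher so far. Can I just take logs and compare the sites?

Check your wipes first, because they could create that difference. Your measured ratio equals the true ratio multiplied by IgM recovery / C5 recovery. Sharing a wipe does not cancel losses that differ between proteins. Wipes can preserve salmon IgM while retaining C5, which inflates the ratio. Gauze can do the reverse, and cotton can lose both. The evidence covers few products and gives no general correction factor.

Scrape mucus from about twenty spare fish. Put 300 µL aliquots of each sample into 0.45 µm centrifugal filters containing comparable amounts of wipe or gauze, and into an empty control filter. Spin at 13,000 × g for ten minutes at 4°C. Assay both proteins, keeping matched aliquots on one plate, and calculate recovery from the standard curves as 100 × absorbent concentration / control concentration.

Choose a material with high, consistent recovery for each protein. If they differ, resample with separate pieces at fixed body positions and never pool them. Then compare log ratios, remembering that scraping and blotting may still sample the skin differently.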